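# Choosing a substrate for mouse and human MMP9 assays

## Can I move a human MMP9 collagen IV assay to the mouse enzyme?

Expect APMA-activated recombinant mouse MMP9, at about 1 nM, to give no usable signal on human dye-quenched (DQ) collagen IV. At that dose, human MMP9 digests it well enough for reproducible inhibitor titrations. Mouse MMP9 can look dead in this assay even though it cleaves DQ-gelatin and a fluorogenic peptide. The expected failure rests on bench experience, with no established detection limit.

The cause is unknown. A species difference is possible, but so is a weaker mouse preparation that registers only on easier substrates, in which case more enzyme might work. Whether the failure extends to higher doses, mouse collagen IV or living tissue is not established.

## How should I set up the assays?

Use gelatin or peptide for mouse MMP9 and its inhibitors. Human MMP9 works on all three substrates.

Activate full-length enzyme with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35. These are workable starting conditions:

| Substrate | Human MMP9 | Mouse MMP9 | Reading | Excitation/emission |
|---|---|---|---|---|
| DQ-gelatin, 25 µg/ml | 0.25 nM | 1 nM | 30 minutes | 485/520 nm |
| QXL 520/5-FAM peptide, 20 µM | 0.06 nM | 0.15 nM | Linear slope, 37°C | 494/521 nm |
| DQ-collagen IV, 25 µg/ml | 1 nM | Check first | 3 hours, 37°C | 495/515 nm |

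These concentrations do not give an activity ratio. To compare preparations, use a substrate both cleave, stay where rate is proportional to dose, and calculate (sample slope − blank slope) / enzyme concentration.

Titrate inhibitors only where the uninhibited signal clearly exceeds the no-enzyme blank. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

## What if I need collagen IV for the mouse enzyme?

Gelatin cleavage shows that the enzyme is active, but not that it is as active as the human preparation, so include a matched dose in this check.

Run both enzymes at 1 nM on both DQ substrates with blanks, adding a mouse dose matching or exceeding the initial human gelatin rate.

- If human enzyme cleaves only gelatin, check the collagen and reader.
- If mouse enzyme cleaves collagen, use that dose.
- If it cleaves only gelatin, use gelatin or peptide.
- If it cleaves neither, reactivate or replace it.

If you cannot run the check, assay mouse MMP9 on gelatin or peptide.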